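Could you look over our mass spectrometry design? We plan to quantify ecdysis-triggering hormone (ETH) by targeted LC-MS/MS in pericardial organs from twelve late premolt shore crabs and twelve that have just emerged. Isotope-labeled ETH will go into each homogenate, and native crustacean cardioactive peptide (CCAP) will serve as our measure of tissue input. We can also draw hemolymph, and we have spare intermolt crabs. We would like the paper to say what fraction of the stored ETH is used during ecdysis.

Your result will depend most on what reaches the tube. Labeled ETH corrects for losses after you add it, but cannot account for tissue left in the crab. CCAP is spread through the organ, while ETH is concentrated on the anterior and posterior bars beside the branchiocardiac veins. Incomplete intermolt organs can give around twentyfold less ETH, most likely because those regions are lost. The size of any such error at the molt is unsettled, but the organs are then fragile and almost transparent. I would proceed as follows.

1. Test CCAP in three to five of your spare crabs. Remove both organs intact and extract one whole. Cut the other into the regions beside the veins and the remainder, and measure both peptides in all three extracts. Check that the pieces add up to the whole. If the remainder keeps its CCAP but loses its ETH, CCAP cannot serve as your recovery control.

2. Make anatomical screening your first remedy. Photograph each experimental organ before homogenizing it, score the ETH-rich regions, and exclude incomplete organs before anyone sees a peak area. Rely on a reference only if it tracks ETH loss in step 1 or double immunolabeling places it with ETH.

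3. Sample hemolymph at closely spaced stages to demonstrate release. Expect ETH to climb during active ecdysis, reach low nanomolar levels just before emergence is complete, and return to baseline within two hours. Confirm co-elution with synthetic ETH, particularly if you use an immunoassay, where nonspecific signal probably inflates titers. This will not identify the source or the fraction released.

4. Let the photographs determine the claim. If both groups contain verifiably complete organs, report net depletion as 100 × (1 − mean after/mean before). If they do not, report recovered ETH and the hemolymph profile, and omit the percentage even if CCAP is unchanged.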